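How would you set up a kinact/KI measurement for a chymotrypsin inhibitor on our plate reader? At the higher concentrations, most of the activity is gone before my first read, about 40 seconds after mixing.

Switch to progress curves, adding enzyme last to inhibitor plus substrate, so that competition slows the inactivation. Start with roughly 1 nM chymotrypsin and a fluorogenic substrate at five times its measured Km, solubility permitting. Use eight twofold inhibitor dilutions, all at least tenfold above enzyme, with constant DMSO and 0.01% Triton X-100.

Read one column at a time, every 5 to 10 seconds, using the injector if available. Aim for half-lives of 1 to 20 minutes, and check that the uninhibited control stays linear.

Fit each curve to an exponential with an offset, then fit kobs = kinact[I]/(KI(1 + [S]/Km) + [I]). If the plot stays linear, report only kinact/KI, which is the slope multiplied by (1 + [S]/Km). Separating the two constants may then need stopped-flow.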